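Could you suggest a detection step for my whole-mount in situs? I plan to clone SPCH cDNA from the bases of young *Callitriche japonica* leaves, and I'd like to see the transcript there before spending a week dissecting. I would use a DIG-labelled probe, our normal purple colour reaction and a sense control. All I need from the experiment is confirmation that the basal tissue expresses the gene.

Use your normal colour reaction. It can mislead when a conclusion rests on where expression ends: in this species' leaf primordia, it shows SPCH only basally, while tyramide fluorescence with clearing and confocal imaging also finds apical cells. You are asking only whether the base expresses SPCH, and extra cells at the tip would not change that answer. Hybridize antisense and sense probes in parallel and develop them for the same time. If the base stains clearly and the sense control is blank, start dissecting.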